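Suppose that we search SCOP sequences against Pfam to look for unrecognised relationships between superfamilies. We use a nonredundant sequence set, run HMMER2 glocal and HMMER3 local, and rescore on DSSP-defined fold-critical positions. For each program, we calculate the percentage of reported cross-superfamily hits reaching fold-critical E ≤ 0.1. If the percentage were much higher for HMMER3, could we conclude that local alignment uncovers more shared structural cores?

Begin with the denominators. Each percentage is taken over whatever its program chose to report. A method that withholds its weak candidates can achieve a high pass rate on a later test without finding anything more, because the likely failures were never counted.

In this case HMMER3 reports prefiltered, high-scoring fragments, while HMMER2's denominator includes many poor full-length alignments. Ordinary wrong-superfamily hits can be expected to pass 0.1 about four times in five under HMMER3, and about half the time under HMMER2. Selection probably contributes, although alignment mode and score statistics have not been disentangled. The supposed result is thus what we would expect with no discovery at all, and reading it as evidence of shared cores would turn search errors into evolutionary links. HMMER2 may even pass more hits in absolute number.

The conclusion does not follow, because a fold-critical E-value needs a separate empirical cutoff for each program, roughly 100 to 1,000 times stricter for HMMER3. To obtain these, set aside a group of superfamilies for calibration, map each to all its models, and treat their other hits as negatives. Find the cutoff passing 1% of each program's reported negatives, tentatively near 1e-6 for HMMER2 and 1e-9 for HMMER3. Apply the measured cutoffs to the remaining superfamilies, giving counts alongside percentages. About 1% of ordinary errors should still pass, so superpose the structures of the strongest survivors before claiming any relationship.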